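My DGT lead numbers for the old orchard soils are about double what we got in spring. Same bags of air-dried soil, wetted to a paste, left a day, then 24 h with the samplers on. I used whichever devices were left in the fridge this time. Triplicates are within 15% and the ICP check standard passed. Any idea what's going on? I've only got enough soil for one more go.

My best bet is that the leftover devices differ from the spring ones. Tight triplicates and a good check standard wouldn't reveal that. A 0.4 mm diffusive gel instead of the usual 0.8 mm can collect up to about 1.7 times as much Pb, and a different window area or binding gel also changes the calculation. Compare the labels or order records for both lots. If they differ, recalculate with the right thickness, area, diffusion coefficient and elution factor, although thin gels may then read somewhat low because soil resupply limits uptake. If the leftovers are TK100 and spring's were Chelex, repeat with Chelex, because TK100 releases acid that can free extra soil Pb and recalculating won't correct that.

Next is a high blank from old or previously opened devices. Elute three unused ones from the same stock alongside an acid blank, normally in 1 mL of 1 M nitric acid for 24 h for Chelex. Your existing data offer a clue too: roughly the same extra nanograms in every soil suggests contamination, while a constant ratio suggests the devices or a dilution error. A consistent blank can be subtracted.

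Third is the paste. Wetter soil supplies Pb more easily, and a day after rewetting it is still releasing organic matter that carries Pb. Compare your notes on water added and temperature. Ten degrees warmer speeds diffusion by about 30%, so warmth could contribute but is unlikely to explain it all.

Save the soil until you've done those checks, and rerun a few spring eluates beside the new ones if you kept them. If nothing turns up, put three leftover and three fresh devices in a stirred solution of about 20 µg/L Pb in 0.01 M sodium nitrate at pH 5 to 6 for four hours. They should match the measured solution within about 10%.

For the last go, use one fresh batch of the spring type with three blanks. Match the spring timings, add water by weight and hold the temperature steady. Afterwards, centrifuge the paste and measure porewater Pb and pH, so you have an independent check on whichever result you get.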